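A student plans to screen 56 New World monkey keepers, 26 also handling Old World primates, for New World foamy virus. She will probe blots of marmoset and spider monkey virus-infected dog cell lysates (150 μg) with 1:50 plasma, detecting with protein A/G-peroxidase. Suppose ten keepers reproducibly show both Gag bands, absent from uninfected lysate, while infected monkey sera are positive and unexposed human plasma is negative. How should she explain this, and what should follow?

She should report that ten of 56 keepers, about 18%, have antibodies to New World foamy virus, consistent with occupational exposure and possible infection. She should follow this with PCR, since antibodies alone do not establish that virus persists.

The Gag doublet is the characteristic foamy virus pattern. Its reproducibility, its absence from uninfected lysate and the behaviour of the control sera argue against reactions with dog cell proteins or nonspecific binding.

Because 26 keepers also handle Old World primates, she might wonder whether antibodies to those animals' viruses explain the bands. That would require both Old World infection and substantial cross-reaction. Such infections typically occur in only a few percent of primate workers, which would mean roughly one or two people here. Gag is also highly divergent between the two virus groups, so antibodies to one generally recognize the other poorly. Cross-reaction is therefore an unlikely explanation for ten clear doublets.

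She should next test blood cell DNA, and ideally oral samples, with primers suited to New World foamy viruses, sequencing any products to identify the source. Repeat plasma samples would show whether the antibodies persist, and histories of bites and species handled would suggest routes of exposure. Viral sequences would confirm infection. Negative PCR would leave those keepers seropositive without demonstrated persistent infection, because viral DNA can be very scarce in blood.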